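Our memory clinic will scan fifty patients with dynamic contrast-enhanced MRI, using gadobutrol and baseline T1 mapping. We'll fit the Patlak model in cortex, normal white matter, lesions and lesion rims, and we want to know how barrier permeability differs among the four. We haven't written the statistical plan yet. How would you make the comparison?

Start from the fact that these tissues are built differently. Wherever uptake is expressed per unit of bulk, a sample packed with more exchange area takes up more, even if every patch of that area behaves identically.

Cortex has much more vessel surface than white matter, and the Patlak slope, PS, includes that surface as a multiplier of permeability. A simple ranking could therefore label healthy cortex as leaky. For lesions and rims the error is harder to foresee, as even the direction of their plasma volume change varies between laboratories.

I'd take both PS and plasma volume (vp) from each patient's regional curves, and check how each differs from normal white matter. Plot one against the other, looking for overlap, linearity and similar trends. Next, fit PS by region with an unstructured within-patient covariance, and refit with vp included. Show vp, its effect and both sets of contrasts with intervals.

When writing up, treat a surviving excess as suggestive of higher permeability. Call a vanished one unresolved, because vp can exaggerate the surface of a lesion's sparse, widened vessels and so hide leakier walls.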